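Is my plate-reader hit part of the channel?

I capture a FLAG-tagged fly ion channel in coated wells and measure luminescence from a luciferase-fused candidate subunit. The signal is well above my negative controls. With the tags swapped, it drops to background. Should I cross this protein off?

Best answer: Demanding a signal both ways is standard, yet real subunits often deliver only one. Let native PAGE guide you: blot for both proteins, with untagged cells to expose antibody bands that mimic complexes. Repeatable co-migration plus your specific capture supports membership, provided the channel survives the gel. Should the candidate's band be absent, reduce the detergent stepwise before retagging, dismissing it or settling for "associated", because extraction can dislodge a single subunit. Findings vary among labs, so try a known channel subunit too.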